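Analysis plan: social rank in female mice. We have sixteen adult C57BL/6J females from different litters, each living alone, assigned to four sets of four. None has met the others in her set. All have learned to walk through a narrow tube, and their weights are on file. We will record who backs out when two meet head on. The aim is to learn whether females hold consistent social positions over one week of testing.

Tube contests alone could give a misleading negative answer. Even males, when unfamiliar and housed apart, tend to keep swapping ranks for a week, probably because the tube offers too little territorial interaction. Their order settles after home-cage encounters. That evidence covers one laboratory's C57BL/6J males, and results elsewhere are mixed, so we will pilot the approach in females.

Two randomly chosen sets will complete a resident-intruder round robin under dim red light. Every pair will meet for 30 to 60 minutes in each partner's cage, giving twelve encounters per set over about six days. The other sets will be time-matched, tube-only controls.

We will time fleeing, avoidance, curling up and upright fending, then divide each female's defensive time by the pair's total. In matched males, a larger share predicts lower rank, whereas attacks and weight do not.

All sets will then run two tube round robins daily, the second in reversed order, for at least seven days. We will accept a hierarchy only if winners repeat more than in coin-flip simulations and ranks hold for four consecutive round robins.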